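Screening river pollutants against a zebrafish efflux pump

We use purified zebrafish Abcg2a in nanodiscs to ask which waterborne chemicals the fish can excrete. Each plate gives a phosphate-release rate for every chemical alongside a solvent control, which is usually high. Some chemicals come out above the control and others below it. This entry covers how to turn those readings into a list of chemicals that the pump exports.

1. Keep chemicals that lower the rate as candidates, because cargo can slow a rapidly idling pump, probably by delaying closure. With human ABCG2, topotecan stimulates in liposomes but slows hydrolysis in nanodiscs, where smaller estrone-3-sulfate still accelerates it.
2. Retest in liposomes and compare absolute rates, since a slower baseline can turn a decrease into an increase. Whether the fish protein does this needs checking.
3. List a chemical as exported only after measuring its ATP-dependent uptake into vesicles, because hydrolysis alone cannot separate slow cargo from a blocker.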